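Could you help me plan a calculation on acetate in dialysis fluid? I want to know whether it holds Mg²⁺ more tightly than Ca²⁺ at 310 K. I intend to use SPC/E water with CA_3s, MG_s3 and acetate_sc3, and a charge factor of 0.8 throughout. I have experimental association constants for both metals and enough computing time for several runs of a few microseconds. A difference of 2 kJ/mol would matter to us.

The shared factor of 0.8 is the detail to change. With exactly these parameters, it underbinds Ca²⁺ but describes Mg²⁺ acceptably, creating a false magnesium preference of about 3 kJ/mol. That exceeds the difference you care about, however long you sample.

Use 0.85 for the calcium system, including its acetate, and keep 0.8 for magnesium. This puts both within their experimental ranges. Calcium may retain more charge beside oxygen, or the larger factor may just offset other errors.

Run about 3 μs of well-tempered metadynamics per condition, biasing ion–carboxyl carbon distance and water coordination. Set the coordination switching radius to 0.275 nm for magnesium and 0.3067 nm for calcium. Treat distances below 0.4 nm as bound, then apply standard-volume and ionic-strength corrections. Compare both affinities and their gap with your constants, including and excluding solvent-shared pairs. Check that bound oxygens sit near 0.21 nm for magnesium and 0.23 nm for calcium.

Because 0.85 was fitted to a broad range, report calcium at both factors (using a 0.310 nm radius at 0.8), and claim no preference smaller than the experimental spread.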